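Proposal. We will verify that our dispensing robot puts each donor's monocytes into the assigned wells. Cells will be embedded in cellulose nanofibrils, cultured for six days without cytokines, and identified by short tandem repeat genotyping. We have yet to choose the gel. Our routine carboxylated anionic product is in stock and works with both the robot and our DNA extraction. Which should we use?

Review. Picking a scaffold for convenience gives me pause, since similarly charged materials can produce different cell phenotypes. For reasons not yet understood, carboxylated cellulose makes about 40% of these cells CD206-positive, against about 80% for phosphorylated cellulose. That matters whenever the answer depends on what the cells become.

Here it depends only on whom they came from. The gel may well influence CD206, but positive and negative cells carry the same donor genotype. Use the carboxylated stock at its routine concentration, run the normal dispensing program, and compare each well's profile with the donor references and plate map.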